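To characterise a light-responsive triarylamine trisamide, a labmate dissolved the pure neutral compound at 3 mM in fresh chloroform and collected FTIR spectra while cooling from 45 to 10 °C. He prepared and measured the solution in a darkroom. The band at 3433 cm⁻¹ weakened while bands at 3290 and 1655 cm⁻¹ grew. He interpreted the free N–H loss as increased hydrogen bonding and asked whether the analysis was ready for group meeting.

His interpretation is sound. Free N–H loss becomes misleading when light oxidises a triarylamine in a chlorinated solvent, because radical cations and their mixed-valence aggregates also deplete the band. His solution was made from neutral material and handled in a darkroom, so nothing drove that oxidation. He has no reason to present his numbers as upper bounds or to book EPR time.

He should calculate α = 1 − A/(cℓε) at each temperature as usual. Here A is the integrated free N–H absorbance, c is the total molecular concentration, ℓ is the path length, and ε is the integrated molar absorptivity of fully dissociated molecules. As in any cooling experiment, he should use solvent backgrounds and calibrations appropriate to each temperature and allow for solvent contraction.

The growth at 3290 and 1655 cm⁻¹ is what ordinary hydrogen-bonded stacks produce, and it supports his reading. He can present α as the estimated bonded fraction. He should include the cooling rate and sample age, since solutions at this concentration can be metastable.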